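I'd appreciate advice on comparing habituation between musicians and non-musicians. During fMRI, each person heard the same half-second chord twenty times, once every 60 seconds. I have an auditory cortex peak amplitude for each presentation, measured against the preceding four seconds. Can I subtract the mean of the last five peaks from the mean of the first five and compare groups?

Yes, you can. That subtraction misleads when stimuli arrive so close together that each response rides on the accumulated undershoots of earlier ones. Groups with different undershoots can then seem to habituate differently.

Your chords are a minute apart, which gives the response and its undershoot time to finish before the next one. Nothing accumulates, so no undershoot adjustment is needed. Calculate your first-five minus last-five score for each person, compare groups with Welch's t-test, and report the difference with its confidence interval. A larger decline can be read as greater habituation in the usual way.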